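Following up an inhibitor

Treating a specimen can change the conditions under which it performs best. A protocol tuned on untreated material may then understate what the treated material can do.

Enzymatic mapping of accessible DNA is an example. Unfixed nuclei give better promoter signal at 37 °C than at 55 °C, but formaldehyde reverses that preference, possibly because crosslinks protect against heat. Running everything at 37 °C therefore exaggerates how much signal fixation destroys.

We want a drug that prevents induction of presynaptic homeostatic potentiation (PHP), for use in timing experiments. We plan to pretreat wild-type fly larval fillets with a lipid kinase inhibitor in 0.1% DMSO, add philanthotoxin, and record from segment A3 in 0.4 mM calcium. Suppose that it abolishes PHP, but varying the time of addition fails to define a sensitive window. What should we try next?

The inhibitor, like the fixative, changes the specimen while the protocol stays put. Calcium corresponds to temperature, and treated synapses may need more of it to display compensation. We could be trying to time induction with a drug that leaves induction alone.

With some genetic manipulations, including muscle-only knockdowns with normal baseline release, PHP is absent in low calcium and present at physiological calcium. The mechanism is unknown, and for a drug this is only a suspicion. Because PHP has two stages, the check must also separate them.

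1. Repeat at 1.5 mM calcium with magnesium unchanged, using two-electrode voltage clamp.
2. Compare quantal content with and without toxin, in both drug and vehicle.
3. If PHP returns, incubate with toxin at 0.3 mM, switch to 1.5 mM and record at once, with drug present throughout.
4. If compensation is full after the switch, drop the compound as an induction blocker.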